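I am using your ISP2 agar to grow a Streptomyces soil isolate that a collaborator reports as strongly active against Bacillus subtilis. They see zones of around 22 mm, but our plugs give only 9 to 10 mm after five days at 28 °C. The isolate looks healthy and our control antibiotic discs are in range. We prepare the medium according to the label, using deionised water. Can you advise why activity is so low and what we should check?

The likeliest cause is a difference in culture or assay conditions between the two laboratories. Healthy growth does not guarantee production, and your discs only validate the indicator side of the assay. We suggest checking the following in order:

1. Match the inoculum and timing. Spread about 10⁶ viable spores per plate for a confluent lawn, and sample on days 3, 5, 7, 10 and 14, since day 5 may miss the peak. Leave plates unsealed for aeration.
2. Match the assay. Overlays and concentrated extracts can give much larger zones than plugs. Use the same plug diameter, agar depth, Bacillus strain and lawn density. Two hours at 4 °C before incubation helps diffusion.
3. Compare the media. Confirm that your collaborator uses ISP2, and ask about tap water or supplements, since trace metals and yeast extract source affect production. Deionised water is correct, but check that the final pH is about 7.2 and avoid prolonged heating.
4. Return to the earliest frozen stock. Repeated subculture can select healthy-looking poor producers, so test several colonies.

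The quickest way to separate these is to grow your culture and theirs on both laboratories' agar, then assay everything together. Activity that follows the culture or the agar identifies the cause, while uniformly small zones point to the method. If it follows the agar, please send us the lot number and results, and use their medium or try SFM meanwhile.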